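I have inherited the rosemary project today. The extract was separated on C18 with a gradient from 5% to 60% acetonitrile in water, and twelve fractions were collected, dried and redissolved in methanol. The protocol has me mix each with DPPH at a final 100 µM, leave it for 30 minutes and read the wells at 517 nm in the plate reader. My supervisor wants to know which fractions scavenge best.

Seeing DPPH beside such a watery gradient makes me ask whether 100 µM is enough. When a reaction mixture is injected under those conditions, the separation reduces some of the radical, and a dilute control can lose its whole peak. That job would need a concentration series and probably millimolar DPPH.

Here, though, the chromatography is over before the radical is added. My DPPH goes from a flask into a well and is measured there. The column has no opportunity to consume it, so I will keep 100 µM. A millimolar solution would only push the absorbance beyond the reader's useful range.

I will make the reagent fresh and plate each fraction in triplicate, along with DPPH-plus-methanol controls and a Trolox series. Each fraction also gets a blank without DPPH to account for its colour. The plate stays covered and dark for the 30 minutes. After subtracting blanks, I will calculate inhibition as 100 × (control − sample)/control. If several fractions bleach the reagent completely, I will dilute them equally and repeat before ranking them.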